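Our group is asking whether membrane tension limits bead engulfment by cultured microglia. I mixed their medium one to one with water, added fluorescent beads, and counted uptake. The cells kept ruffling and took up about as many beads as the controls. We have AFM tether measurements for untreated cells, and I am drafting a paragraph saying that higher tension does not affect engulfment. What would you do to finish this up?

Assuming that added water raises tension is common, but cells can buffer moderate dilution, so your treatment may have left tension unchanged. Stimulated HL-60 cells can withstand half-strength medium yet tighten at quarter strength. Labs report differing outcomes, so determine the microglial threshold yourself. Add one, two or three volumes of water, keeping stimulants constant, and measure tether force in the same cells beforehand and five minutes later. Repeat the uptake assay, with matched bead exposure, at the smallest addition that consistently increases force. Confirm any effect by stretching the substrate.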